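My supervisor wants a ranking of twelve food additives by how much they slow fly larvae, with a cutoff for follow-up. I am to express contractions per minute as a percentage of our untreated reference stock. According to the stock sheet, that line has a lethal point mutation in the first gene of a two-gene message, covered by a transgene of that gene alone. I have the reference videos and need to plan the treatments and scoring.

Contraction counts reflect both the food a larva eats and the proteins its genotype supplies. Here one mutant message supplies two proteins, and the transgene replaces only one. If the other is depleted, my reference may already be slow. That could mask an additive's effect and distort the cutoff and ranking.

Before screening, I will obtain a rescue with both coding sequences intact in their natural arrangement, under a proven promoter. Such depletion is documented for one allele, so I will check ours. I need replicated partner blots from wild type, mutants collected before they die, and both rescues. Each band gets divided by its loading control and then by the wild-type ratio. Recovery only with both genes would disqualify the old reference.

I will also compare contractions with background-matched wild type, score all emerging adults for defects, and test zero, one and two copies in wild type with insertion-site controls. Then I will film treated and untreated larvae of the validated stock and rank additives by 100 × treated rate / untreated rate.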